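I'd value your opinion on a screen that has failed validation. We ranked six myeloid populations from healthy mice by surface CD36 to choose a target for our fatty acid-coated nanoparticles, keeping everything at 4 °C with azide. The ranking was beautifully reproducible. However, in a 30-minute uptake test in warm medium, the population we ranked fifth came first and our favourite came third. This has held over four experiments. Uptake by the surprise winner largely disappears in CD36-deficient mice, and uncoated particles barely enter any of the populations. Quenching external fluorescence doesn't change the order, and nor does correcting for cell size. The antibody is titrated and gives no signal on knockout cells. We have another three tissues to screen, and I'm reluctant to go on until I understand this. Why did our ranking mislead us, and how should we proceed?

Your ranking most likely misled you because it measured how much CD36 sits on the surface of cold cells, while uptake depends on how much becomes available at 37 °C and how quickly it carries cargo inside. Cold and azide stop that traffic, so a cell with little surface CD36 and rapid turnover can beat one with plenty that barely moves. In the naive mouse peritoneum, small MHCII+CD206+ macrophages stain lower than the large residents yet take up more fatty acid, and MHCII-high cells gain surface CD36 within the length of an uptake assay. Your controls support both measurements, and the surprise winner is a credible target.

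The mechanism is uncertain, but I'd consider three explanations, in this order:

- The winner brings more CD36 to the surface when warm, or replaces it faster, through recycling or a large internal pool. Compare surface with total staining after permeabilization. Then label cold, warm without azide for 0, 5, 15 and 30 minutes, and detect the remaining surface antibody with a secondary. Use a Fab if possible, since crosslinking can drive internalization.
- CD36 captures the particles, but engulfment depends on partners or endocytic machinery that the winner has more of. This would give similar antibody internalization across populations despite different particle uptake.
- Antibody binding doesn't reflect particle binding, because receptor clustering or bound lipid changes access. In that case, cold particle binding should already favour the winner.

Start by keeping one aliquot cold and warming another for 30 minutes without azide or particles, then stain both on ice. Divide warm by cold intensity for each population after subtracting background. A ratio above one suggests that your screen understated its available CD36.

Next, bind particles at 4 °C without azide, wash, measure one aliquot, and warm the rest before quenching. If binding follows your original ranking but the internalized fraction favours the winner, the difference lies after binding. If the winner only pulls ahead with particles continuously present, receptor replenishment is the likely reason.

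You needn't settle the mechanism before continuing. Screen the other three tissues by warm uptake in mixed suspensions, using two or three doses at 10 and 30 minutes, with cold, uncoated and knockout controls. Rank on wild-type minus knockout uptake, keeping cold and warmed surface CD36 as secondary measurements. Keep serum constant, because albumin and lipoproteins can alter the coating or compete for CD36.

Before committing to a target, confirm the top two populations in vivo, where access to the particles may reorder them again.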